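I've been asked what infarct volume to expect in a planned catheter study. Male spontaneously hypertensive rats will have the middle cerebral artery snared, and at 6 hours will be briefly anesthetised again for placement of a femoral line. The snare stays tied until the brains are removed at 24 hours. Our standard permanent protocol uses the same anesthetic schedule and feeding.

A second procedure hours into a deprivation makes me think of late restoration, which can add injury after the chance of rescue has gone. In these rats, release at 6 hours can give about 1.5 times the permanent volume, despite matching it at 2 to 4 hours. So the permanent value is no general limit, though labs disagree and I'd check that in any release study.

Whatever its mechanism, that excess requires the artery to reopen. Ours never does, because the second procedure is on the leg and the snare remains tied. These animals are permanent occlusions with our usual anesthesia and feeding. I'll quote our ordinary 24-hour permanent mean and its spread, and measure the slices as we always do.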